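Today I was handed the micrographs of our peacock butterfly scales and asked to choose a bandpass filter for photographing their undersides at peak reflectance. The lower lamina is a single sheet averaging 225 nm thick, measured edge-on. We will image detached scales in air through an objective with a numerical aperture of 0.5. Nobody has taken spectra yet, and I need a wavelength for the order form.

My ideal peak is 2 × 1.56 × 225/1.5 = 468 nm, or about 456 nm through this objective. But real laminae tend to reflect 40–80 nm redder, as if 20–25 nm thicker, and neither tilt nor metal coating explains it. I'll add that offset and plan for roughly 495–535 nm. Other labs' experience varies, so before ordering I'll pair spectra with sections at several thicknesses, fit our own offset, and verify it on scales I kept aside.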